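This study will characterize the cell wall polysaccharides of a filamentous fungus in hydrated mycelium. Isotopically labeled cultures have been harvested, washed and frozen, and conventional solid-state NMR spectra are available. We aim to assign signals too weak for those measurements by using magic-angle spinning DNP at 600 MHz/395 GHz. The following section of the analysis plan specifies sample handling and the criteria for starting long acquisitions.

Each sample of about 5 mg will be ground for 10–15 minutes in 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Thorough grinding takes priority over gentle handling because mixing alone, however prolonged, can leave the wall unenhanced, probably through poor radical access. Forfeiting a roughly 30-fold gain would require about 900 times more averaging.

About 3 mg of hydrated paste will be examined near 100 K in a 3.2 mm sapphire rotor. Enhancement is defined as the microwave-on intensity divided by the microwave-off intensity at 99–105 ppm in matched carbon cross-polarization spectra. Glycerol signals will not count toward acceptance.

Our working targets are an enhancement near 30 and a buildup time of 3–5 seconds on those peaks. Both are provisional because they are not established across fungi. Poor wall enhancement will prompt further grinding, unless the solvent is also unenhanced, in which case we will inspect the radical and microwaves. Structural preservation will be assessed from conventional spectra before and after preparation.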